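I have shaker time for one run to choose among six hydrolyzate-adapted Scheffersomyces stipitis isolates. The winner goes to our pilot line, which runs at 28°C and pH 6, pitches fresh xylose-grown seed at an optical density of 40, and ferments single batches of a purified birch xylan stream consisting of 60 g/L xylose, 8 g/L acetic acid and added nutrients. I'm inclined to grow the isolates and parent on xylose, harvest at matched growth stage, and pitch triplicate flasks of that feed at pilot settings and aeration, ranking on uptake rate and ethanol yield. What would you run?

Your screen closely reproduces the job the winner has to do, which removes most of the ways a ranking could mislead. An isolate might lead because it tolerates acetate, ferments xylose faster, or simply recovers sooner after pitching. Your flasks won't separate those explanations, but each would pay off on a line using the same seed, feed and pH.

A pitch at an optical density of 40 could hide differences in tolerance, especially at pH 6, where only about 5% of the acetic acid is undissociated. However, the pilot enjoys the same protection, so a harsher challenge would risk selecting for a trait you don't need. Likewise, xylose-grown seed would conceal a lag in switching from glucose, but your feed has no glucose, and durability through cell recycling is irrelevant to single batches.

A false lead could also come from healthier seed or more oxygen. Matching growth stage deals with the former. Oxygen is the part I am least sure will transfer, since this yeast is sensitive to it and flasks only approximate a vessel. Still, you are matching pilot aeration across all strains, and an isolate that clears xylose quickly by respiring it or making xylitol will give itself away through poor ethanol yield. Cell size could make equal optical densities represent unequal biomass, but the pilot pitches by optical density too, so that advantage would carry over.

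I would run the twenty-one flasks exactly as you propose and send forward the isolate with the best combination of uptake rate and yield. If the leaders fall within replicate scatter, any of them is a defensible choice, and the parent will show whether adaptation has gained you anything on this feed.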